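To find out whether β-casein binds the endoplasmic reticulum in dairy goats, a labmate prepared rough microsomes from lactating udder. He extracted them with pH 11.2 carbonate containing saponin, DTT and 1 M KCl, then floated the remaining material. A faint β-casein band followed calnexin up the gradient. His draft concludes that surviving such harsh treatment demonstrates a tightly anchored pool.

The conclusion is premature, because harsh conditions do not guarantee empty vesicles. With casein-rich microsomes, this mixture can leave luminal protein that rises with the membranes. For now, he should write that the band remains with floating membranes after carbonate treatment, possibly through incomplete extraction.

The retest must break up casein micelles as well as permeabilise the vesicles. He should hold 100 µg of microsomal protein for 30 minutes at 4°C in 250 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin, with protease inhibitors. After pelleting for an hour at 110,000 g and washing, he should load the membranes in 60% sucrose beneath 40% and 10% layers and spin for 15 hours at 35,000 g.

Only qualitative rat evidence favours this buffer, so he must verify in goat that calnexin floats and soluble protein disulfide isomerase is essentially all released, using unpermeabilised microsomes for reference. If β-casein still floats, association is supported. If it disappears, he should drop the anchoring claim, although weak binding in vivo remains possible.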